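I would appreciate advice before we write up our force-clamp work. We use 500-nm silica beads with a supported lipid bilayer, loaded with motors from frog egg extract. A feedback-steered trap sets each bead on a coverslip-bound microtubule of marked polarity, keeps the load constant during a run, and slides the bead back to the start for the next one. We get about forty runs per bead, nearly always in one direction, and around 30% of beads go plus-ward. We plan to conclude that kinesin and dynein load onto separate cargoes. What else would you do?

Each run is driven by the few motors on the underside of the bead, since the rest cannot reach the track. Sliding the bead back along the surface does not ensure that it turns over. Forty matching runs may therefore describe one orientation, and beads carrying both motors could give exactly your data. Bilayer fluidity is unlikely to rescue this, as a diffusing motor leaves the contact area in around ten milliseconds but needs hundreds or more to bind.

The essential addition is a real release between recordings.

1. Give the bead about 45 seconds to become active. With feedback off, note the direction of several stalls.
2. Withdraw it from the microtubule and the glass.
3. Block the trapping beam briefly, following the bead on video as it tumbles.
4. Recapture it, put it back on the same microtubule, and record again.
5. Keep cycling, and classify it as mixed once you have clear stalls toward each end.

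Analyze by placement. Your separate-cargo model predicts no reversals. If all beads are mixed, similar and independently reoriented, the fraction reversing at the first retest should be 2p(1−p), about 40% for your plus-ward fraction p of 0.3. To call an individual bead single-motor, make pⁿ + (1−p)ⁿ less than 0.05, which takes nine active placements here.

Next, inhibit dynein with ciliobrevin. Hidden kinesin should show up as a shift to plus-end motion with no loss of motile beads. Avoid inhibitors that lock a motor to the track, and try pulling motionless beads away, since an anchored bead says nothing about its other motors.

Use one diameter throughout, because larger beads can reverse unaided more often. The evidence for this behavior comes from simple membranes on latex, and its mechanism is uncertain, so measure reversals on your silica beads. Until then, report only the direction seen during each placement.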